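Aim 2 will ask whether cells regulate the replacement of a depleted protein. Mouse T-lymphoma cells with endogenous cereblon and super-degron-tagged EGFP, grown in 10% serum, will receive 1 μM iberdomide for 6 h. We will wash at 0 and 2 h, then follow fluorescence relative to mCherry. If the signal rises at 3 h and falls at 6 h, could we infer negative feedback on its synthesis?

Reviewer's comment: This inference treats everything after washing as the cells' own behaviour, although the perturbation greatly exceeds what is needed. An oversized dose can shape events well after its withdrawal, probably through residual compound.

In this system, 0.1–1 μM iberdomide produces exactly that rise and fall, with or without the 2 h wash. Continued degradation is an unproven explanation, but your design cannot exclude it. You would risk announcing a regulatory circuit on the strength of a dosing effect.

Run the aim at 10 nM for 6 h, keeping 1 μM only for comparison. The lower dose empties the pool almost as rapidly, yet permits a return to about 70% by 3 h that persists at 24 h. Sample both arms and washed vehicle controls at 0, 3, 6 and 24 h, and do not interpret a dip confined to the high dose as feedback.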